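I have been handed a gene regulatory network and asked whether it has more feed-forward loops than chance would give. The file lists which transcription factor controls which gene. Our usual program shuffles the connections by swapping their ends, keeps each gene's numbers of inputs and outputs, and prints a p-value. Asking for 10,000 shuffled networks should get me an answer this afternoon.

Each shuffled network comes from the previous one, so even 10,000 may be too alike, exaggerating significance. A rerun could move the p-value by orders of magnitude. I'll run four seeds, save every network's counts, and compare histograms, means, spreads and verdicts. If they disagree, I'll add swaps before and between samples. Persistent disagreement means significance is unresolved.

I must also check whether the program tests concentration, the loop count divided by all connected three-node subgraphs. Shuffling changes that denominator, which can reverse the verdict. I'm choosing count now, and reporting both.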